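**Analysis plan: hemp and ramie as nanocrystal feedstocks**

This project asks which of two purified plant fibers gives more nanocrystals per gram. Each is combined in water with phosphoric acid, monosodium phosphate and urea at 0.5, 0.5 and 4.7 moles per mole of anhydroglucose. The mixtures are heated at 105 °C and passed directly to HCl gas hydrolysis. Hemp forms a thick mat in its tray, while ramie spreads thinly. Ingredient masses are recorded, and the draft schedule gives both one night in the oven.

The overnight step will be replaced by a separate mass endpoint for each tray. One night probably leaves most of the urea, even in fiber that looks white and dry. Such unwashed fiber is liable to immediate, permanent blackening in HCl gas at ambient temperature, which would make the yield comparison meaningless.

1. We will reserve a ventilated oven for three days and weigh each tray periodically.
2. We will plot R, the sample mass divided by initial dry solids, excluding water of hydration.
3. Heating will continue past the straight portion of the plot, since urea's labile products take longer to disappear. It will end when R is almost constant near one half, because prolonged heating browns the material.
4. A little of each blended fiber, at about 6% moisture, will be gassed first. If it turns black, its parent batch will cure further.

The expected two to three days derives from a single cotton formulation, and the thick mat may lag. Yields per gram of starting cellulose will be compared only between batches passing both checks, with cure times reported alongside.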